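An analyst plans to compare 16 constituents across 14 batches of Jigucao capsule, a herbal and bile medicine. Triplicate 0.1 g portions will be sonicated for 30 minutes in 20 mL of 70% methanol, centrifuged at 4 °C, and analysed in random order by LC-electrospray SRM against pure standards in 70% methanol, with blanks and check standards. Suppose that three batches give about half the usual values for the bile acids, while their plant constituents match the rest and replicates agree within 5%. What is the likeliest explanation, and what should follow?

The three batches most likely contain about half the usual amount of bile acids, because the bile ingredient was weaker or less of it was added. The analyst should flag them, compare their bile supplier lots and manufacturing records with those of the other eleven, and assay any retained bile material.

Standards in clean solvent do not correct for ion suppression or incomplete extraction, so the absolute amounts could be biased. However, all 14 batches share a formulation and preparation, so that bias should be similar and largely cancel between them. To explain this result, an interference or loss would have to occur in only three batches, halve several bile acids with different retention times, and spare every plant constituent. That is much less plausible than a change in the one ingredient that supplies the affected compounds.

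The normal plant values also argue against a weighing or dilution error, while close replicates, random order and check standards make preparation scatter or instrument drift unlikely. The difference should be reported as batch variation in the bile component.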